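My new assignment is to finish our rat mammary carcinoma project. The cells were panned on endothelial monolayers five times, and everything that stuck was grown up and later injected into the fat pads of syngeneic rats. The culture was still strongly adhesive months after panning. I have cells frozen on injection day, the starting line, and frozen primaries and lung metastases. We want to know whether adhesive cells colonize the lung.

Everything that stuck was grown up, so nobody cloned these cells. Ordinary cells could have persisted despite the lasting adhesion and then produced nearly all the lesions. Counting metastases would credit the wrong population.

I will look for a copy-number change unique to adhesive clones and score it cell by cell with FISH. Then I will compare its frequency in the injection-day vial with that in each primary and metastasis. Since the host is also rat, I need a tumor-wide marker to exclude stroma. I will claim colonization only for populations I recover.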